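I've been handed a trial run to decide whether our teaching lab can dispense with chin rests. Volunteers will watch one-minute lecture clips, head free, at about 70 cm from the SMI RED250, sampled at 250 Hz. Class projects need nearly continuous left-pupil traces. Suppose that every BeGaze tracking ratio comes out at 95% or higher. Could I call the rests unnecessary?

I'd be judging a setup by an indicator that may not register its failures. If breakdowns can be classified as innocent events, and innocent events cost nothing, a poor setup can pass as easily as a good one.

Head movement could lose the left pupil for many seconds, and BeGaze could call that a blink. I'd then put the rests away and leave students with broken traces.

High ratios alone won't settle it, because SMI doesn't subtract blink-labelled time and apparently puts no ceiling on a blink's length. For each clip, I'll count unprocessed left-eye samples with a positive diameter and no blink label, out of 15,000. I'll also list the longest blinks, treating any beyond five seconds as a failed clip. I'll recommend dropping the rests only if the gaps amount to little more than ordinary blinking, a few hundred milliseconds at a time in both eyes together.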